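Why might a properly calculated sample size prove too small? Consider deleting Ift88, a gene needed for cilia, from mouse muscle stem cells. Animals missing just one copy look like spare controls, yet their regeneration can already be impaired. Including them narrows the difference from knockouts, so more mice are needed. Any comparator that shares some of the treatment's effect shrinks the gap on which the calculation depends.

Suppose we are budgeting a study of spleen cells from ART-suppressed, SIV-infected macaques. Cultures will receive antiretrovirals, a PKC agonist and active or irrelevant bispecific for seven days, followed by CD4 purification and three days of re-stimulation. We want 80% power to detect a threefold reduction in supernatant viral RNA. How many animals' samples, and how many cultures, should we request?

That target assumes that a strongly treated reference leaves the whole difference available to be seen. Our agonist-treated cultures may instead resemble the partly impaired mice. In human blood cells, agonist alone lowers re-stimulated HIV RNA in perhaps half of donors, on sparse evidence and by an unknown route. Macaque spleen may or may not behave likewise. If it does, an undersized study could dismiss an effective bispecific.

Mice can be genotyped beforehand, whereas this effect must be measured in each sample:

1. Request cells for four replicated arms per animal, adding vehicle and agonist alone.
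2. Calculate numbers from pilot variability, then allow for masking. If half the samples cannot respond, the mean log effect halves, requiring about four times as many at unchanged variance.
3. Flag agonist-only drops from vehicle that exceed replicate variation, under a rule written in advance.
4. Analyse active versus irrelevant bispecific in all animals, together and by flag, and regard flagged null results as inconclusive.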